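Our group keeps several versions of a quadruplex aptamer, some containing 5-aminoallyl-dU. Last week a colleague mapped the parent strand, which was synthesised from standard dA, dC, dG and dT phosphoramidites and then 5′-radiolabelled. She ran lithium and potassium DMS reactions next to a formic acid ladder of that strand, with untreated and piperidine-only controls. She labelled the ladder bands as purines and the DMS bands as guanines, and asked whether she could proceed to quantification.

Her assignments follow the right rules, and she can proceed. Extra bands become a concern when the probed DNA itself contains 5-aminoallyl-dU. Limited evidence indicates that this residue is cleaved after either formic acid or DMS treatment followed by piperidine, so it must then be counted in both kinds of lane. Her strand was built from the four standard monomers, and the ladder came from the same material. It therefore reads as A+G, with G in the DMS lanes and gaps at C and T.

She should make the ordinary check that her numbering is tied to a distinctive group of bands, since precipitation can lose the shortest pieces. She should also confirm that most DNA remains uncut and inspect the controls for background breakage.

Next she can subtract background, divide each band by its lane's total signal, and calculate 1 − (potassium intensity / lithium intensity) at every guanine. Values approaching one indicate strong protection, consistent with participation in a quartet. No additional band category or comparison strand is needed.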